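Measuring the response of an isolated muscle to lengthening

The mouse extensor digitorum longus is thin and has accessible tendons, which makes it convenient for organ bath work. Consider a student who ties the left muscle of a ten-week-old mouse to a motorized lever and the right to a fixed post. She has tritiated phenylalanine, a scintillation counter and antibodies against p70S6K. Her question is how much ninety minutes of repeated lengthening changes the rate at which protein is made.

Incubate both muscles in DMEM containing 25 mM glucose. The traditional choice, Krebs-Henseleit buffer, can hide the whole synthesis response even when glucose and 1× MEM amino acids are added. Stretch still increases p70S6K phosphorylation in that buffer, so a blot cannot establish that a bath supports increased translation.

Set the muscles to optimal length, near 13.5 mN passive tension, at 37 °C under 95% O₂/5% CO₂. Allow 30 minutes to equilibrate, then stretch one intermittently by 15% for 90 minutes, renewing both baths half-hourly. For the final half hour, bring phenylalanine to 2.7 mM, include tracer at 10 µCi/mL, and keep a sample of medium.

Rinse the muscles in ice-cold PBS, homogenize in 10% trichloroacetic acid, wash the pellets at least five times, and dissolve them in 0.15 M NaOH. The rate is A/(B × t), where A is cpm/mg protein, B is medium cpm/nmol phenylalanine, and t is hours of labeling.

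The evidence behind this choice of medium is limited, so begin with a pilot confirming that incorporation itself rises.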